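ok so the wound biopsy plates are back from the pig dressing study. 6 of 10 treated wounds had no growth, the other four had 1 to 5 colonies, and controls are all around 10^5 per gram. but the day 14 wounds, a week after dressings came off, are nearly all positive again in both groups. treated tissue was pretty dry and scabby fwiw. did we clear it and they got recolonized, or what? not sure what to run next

My bet is suppression followed by regrowth, since four treated wounds were still positive and biopsies can miss pockets of survivors. Counts of 1 to 5 colonies are near the detection limit, so slightly poorer recovery could explain the six zeros.

- Carried-over antimicrobial can suppress colonies. Spike about 100 CFU into treated homogenate, control homogenate and buffer. Poor recovery from treated tissue alone means you need a validated neutralizer.
- Dry tissue homogenizes poorly, and survivors may sit in scab or wound edges. Mince and bead beat scab, bed and edge separately, just until they form a slurry. Plate more, and enrich the remainder in neutralizing broth.
- Recolonization is plausible once dressings are off. Compare day 14 isolates with your inoculum. Different strains indicate newcomers, while a match means regrowth or spread from control wounds.

Run the spike and typing first. Next study, keep wounds separately covered through day 14, with uninoculated wounds to reveal spread.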